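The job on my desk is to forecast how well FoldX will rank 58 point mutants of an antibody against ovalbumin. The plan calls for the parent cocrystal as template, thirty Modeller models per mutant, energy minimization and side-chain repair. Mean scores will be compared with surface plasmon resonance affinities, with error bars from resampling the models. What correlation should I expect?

Too few models is the usual complaint, but thirty should be ample when about ten typically deliver most of the benefit of averaging.

More troubling is that the error bars come entirely from within one method. Whatever that method fixes at the outset is absent from the scatter, so the estimate looks more settled than it is. I'm reminded of a motor-coated bead in an optical trap, which pulls repeatedly in one direction but may reverse after being lifted and allowed to tumble. The first placement probably kept the same motors engaged.

Thirty Modeller models are like thirty pulls from one placement. They may explore too few conformations, though that explanation is unproven. I could get a low correlation with tight error bars, and wrongly take it for FoldX's ceiling.

So my forecast has to name the builder, since the number measures both programs at once. Something near 0.3 is plausible with Modeller and near 0.6 with Rosetta, even after minimization and repair. Those are rough empirical guides with little breadth behind them, and this antibody may differ. I'll ask for twenty models from each builder for every mutant and the parent, sharing the template and minimization settings. Then I'll correlate each set's averages with RT ln Kd, bootstrap the difference over mutants, and validate the better pairing on held-out ones before anyone rejects FoldX.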